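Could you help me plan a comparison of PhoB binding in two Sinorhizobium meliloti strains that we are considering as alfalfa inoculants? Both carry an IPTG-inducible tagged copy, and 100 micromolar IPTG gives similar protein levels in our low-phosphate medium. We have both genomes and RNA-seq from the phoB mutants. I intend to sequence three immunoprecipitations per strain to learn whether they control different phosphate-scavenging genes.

Add a second dose for both strains, and measure phosphorylation. Identically grown strains with working kinases can differ about fivefold in the phosphorylated share of a regulator, so similar protein levels do not make their target lists comparable. Sites can be hidden in either strain. Extra induction may rescue peaks in the less phosphorylated one while adding background in the other.

1. Keep 100 micromolar as the low dose if it restores regulation or gives clean peaks. Try 400 as the high dose, confirming by Western blot that PhoB rises.
2. Run cold, unboiled extracts from all four conditions on Phos-tag gels, since phospho-aspartate is labile. Include a heated control, and calculate shifted/(shifted + unshifted) signal.
3. Multiply that fraction by abundance to anticipate which strain needs more induction. Do not use this rough guide to normalize reads.
4. Process replicated ChIP-seq for all four conditions together, with untagged and uninduced controls.
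5. Use uniform cutoffs, such as enrichment above four and an irreproducible discovery rate below 0.05. Report each dose, and call a site shared when each strain passes at either dose.
6. Compare enrichment at each site, treating promoter and non-promoter peaks separately, and revisit absences with a relaxed cutoff. Widespread weak peaks that grow with induction suggest a global activity difference. Do not judge activity by peak counts, because lower phosphorylation can weaken promoter binding while adding peaks elsewhere. If signal remains poor, consider another dose.
7. Consider phosphorylation even for sites missing at both doses. Evidence for this design is thin and results vary between labs, so check which sites appear or vanish in a kinase-deficient mutant of your more phosphorylated strain.
8. Search the remaining candidates for absent genes or altered promoters, and consult your RNA-seq, since only a minority of sites may be directly regulatory.

High induction shows where PhoB can bind, while weaker binding at low induction may be real physiology.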